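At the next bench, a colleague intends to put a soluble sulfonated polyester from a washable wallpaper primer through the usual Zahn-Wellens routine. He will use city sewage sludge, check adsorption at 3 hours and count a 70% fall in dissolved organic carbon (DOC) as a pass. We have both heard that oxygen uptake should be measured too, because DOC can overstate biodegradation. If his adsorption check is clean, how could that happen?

His check covers only the first 3 hours of a 28-day test, and DOC falls whenever carbon leaves solution. In urban activated sludge, a soluble sulfonated polyester can pass that check and exceed 70% removal while oxygen uptake indicates only about a third biodegraded.

Where the extra carbon goes is unsettled. One possibility is that breakdown products adsorb to sludge or glass. Precipitation and uptake into cells with little oxidation are alternatives. He doesn't need to choose among them, because oxygen uptake exposes the lack of mineralization in each case.

My review is that his routine measures removal and needs changing to support a biodegradation claim. He should measure DOC and oxygen in the same sealed pressure-sensor bottles, with NaOH traps and sludge blanks. The headspace must hold enough oxygen for the polymer plus 1–1.3 mg per mg solids. He should then divide blank-corrected uptake by theoretical oxygen demand, report the DOC figure as removal, and pass the primer's polyester only when the oxygen figure reaches 60%.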